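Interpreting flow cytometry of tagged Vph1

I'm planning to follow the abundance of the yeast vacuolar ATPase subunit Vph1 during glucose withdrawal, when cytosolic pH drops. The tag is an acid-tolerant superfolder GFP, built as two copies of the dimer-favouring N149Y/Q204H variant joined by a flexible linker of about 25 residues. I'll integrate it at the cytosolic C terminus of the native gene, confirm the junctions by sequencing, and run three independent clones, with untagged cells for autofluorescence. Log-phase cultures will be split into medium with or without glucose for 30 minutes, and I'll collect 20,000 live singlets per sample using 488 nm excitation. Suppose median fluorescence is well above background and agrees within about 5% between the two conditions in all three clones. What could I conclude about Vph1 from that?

Fluorescence here reflects the number of mature tags multiplied by their brightness. Glucose withdrawal lowers cytosolic pH from roughly 7.2 to about 6, which would appreciably dim ordinary GFP. An acid-tolerant tag should change little over that range, and any remaining dimming would have to be closely offset by extra protein to produce a false match. That is unlikely in starving cells, where translation falls sharply.

The dimer-favouring surfaces could instead join neighbouring Vph1 molecules. A 25-residue linker holds each GFP within roughly 5 nm of its partner, giving an effective concentration of a few millimolar. By comparison, roughly 20,000 tags within a 10 nm layer around a vacuole 2 μm across amount to about 0.3 mM. The tethered partner therefore has around a tenfold advantage, is available before the protein reaches the vacuole, and occupies the interface once paired. Each complex also carries only one Vph1. Extensive cross-linking is unlikely, and occasional pairing would barely alter whole-cell fluorescence.

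Timing limits what can be detected. Vph1 normally lasts many hours, and with a doubling time of around 90 minutes, fed cells make only about a quarter of their pool in 30 minutes, balanced by growth and division. Starved cells largely stop both synthesis and growth, so little difference per cell is expected. GFP can survive delivery into the vacuole and conceal degradation, but substantial turnover of vacuolar membrane generally takes hours, making that a small concern here.

The reasonable conclusion is that Vph1 abundance per cell is essentially unchanged after 30 minutes without glucose, to a resolution of roughly 5 to 10%. This does not establish unchanged localisation, assembly or pumping activity. In particular, it is fully compatible with the usual release of V1 during glucose withdrawal, which leaves Vph1 in the membrane.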